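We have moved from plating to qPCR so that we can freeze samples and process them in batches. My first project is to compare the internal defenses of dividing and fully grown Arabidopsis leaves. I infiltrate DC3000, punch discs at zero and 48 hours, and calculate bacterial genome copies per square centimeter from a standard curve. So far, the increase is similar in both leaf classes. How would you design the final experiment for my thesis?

The standard design uses wild-type DC3000 alone, and its weakness is that it favors finding no difference. The strain's coronatine damps salicylic acid defenses, which probably lets it cancel a mature leaf's advantage. Thus both ages can support the same wild-type growth even though young leaves allow more growth of a coronatine-deficient mutant. This happens in the leaf, so qPCR cannot correct it.

Build the experiment around an available cor− mutant, and include its parent. Infiltrate each at OD600 0.0002 in 10 mM MgCl₂, drawing both leaf classes from the same plants, and make sure initial loads agree. At 48 hours, freeze eight pools of four discs per combination. Do three independent runs, plating a subset because qPCR also detects dead cells.

Estimate the young-minus-mature difference in mean log₁₀ copies/cm², with confidence limits, for each strain, and test whether it depends on strain. An excess in young leaves seen only with cor− points to mature-leaf resistance that wild type overrides. Findings elsewhere are inconsistent, so verify the pattern before your thesis relies on it.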